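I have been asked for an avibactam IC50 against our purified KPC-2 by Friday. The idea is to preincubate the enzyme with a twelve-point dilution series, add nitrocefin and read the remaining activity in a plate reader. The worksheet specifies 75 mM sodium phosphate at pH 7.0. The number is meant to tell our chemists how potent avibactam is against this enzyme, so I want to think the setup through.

That buffer will make avibactam look weak. Phosphate is itself a competitive inhibitor of KPC-2, with an apparent Ki near 7 mM, and I should expect an IC50 roughly five to seven times higher at 75 mM than at 10 mM. Dilute HEPES with salt suits substrate kinetics, but its benefit for IC50 is unproven. I'll run the dilution series across 10 to 100 mM phosphate, holding pH steady and matching ionic strength with NaCl. The chemists will get the 10 mM value, with its conditions and the trend alongside.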